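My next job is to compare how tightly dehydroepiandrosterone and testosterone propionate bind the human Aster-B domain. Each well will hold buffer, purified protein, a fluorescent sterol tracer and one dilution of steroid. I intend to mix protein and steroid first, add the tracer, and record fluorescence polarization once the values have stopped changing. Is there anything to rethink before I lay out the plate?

Premixing Aster-B with these steroids does cause trouble in liposome transfer assays. There, excess steroid produces a lag, initial slopes overstate sustained inhibition, and I would incubate steroid with the liposomes before adding protein.

These wells have no membranes, however, and I am reading an equilibrium. The final amount of bound tracer depends on concentrations and affinities, whichever component went in first. I am taking no slope that a lag could distort.

The ordinary competition setup will do. I will hold protein, tracer and solvent constant across both dilution series. Tracer alone will define the free signal, and tracer with protein and vehicle will define the signal without competitor. Once successive readings agree, I will plot polarization against log steroid concentration and fit each displacement curve. Under identical conditions, the lower midpoint indicates the tighter binder. I will describe the result as binding, since tight binding need not mean a complete block of transfer.

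I am keeping the premixing step and setting up the plate as planned.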